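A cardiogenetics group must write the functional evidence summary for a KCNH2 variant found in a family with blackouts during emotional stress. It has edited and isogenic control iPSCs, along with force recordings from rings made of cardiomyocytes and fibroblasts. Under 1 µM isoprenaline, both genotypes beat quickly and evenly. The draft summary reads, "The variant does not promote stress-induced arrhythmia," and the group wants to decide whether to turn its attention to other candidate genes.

**1. Do the recordings justify moving on?**

No. KCNH2 variants can make sympathetic neurons hyperactive, and these rings have none. A bath agonist bypasses neuronal excitability, local release and co-transmitters. It can make mutant muscle more regular even when nerve activation would provoke extra beats. The summary should report the isoprenaline response and say that sympathetic triggering remains untested.

**2. What experiment should inform the decision?**

The group should spend about twelve weeks making tissue with variant-carrying nerves.

- Embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate.
- Supply 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT on days 0–5.
- Give 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28). Verify PHOX2B, TH and DBH.
- Seat day-40 organoids between the arms of four-week rings (80% cardiomyocytes, 20% fibroblasts). Culture for six weeks in 1:1 neural and cardiac media, making all-control, all-variant and control-muscle/variant-neuron tissues.
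- Titrate calcium to half-maximal contraction and record a baseline.
- Block cholinergic effects with 100 nM atropine, add 30 µM nicotine, and **analyze the first 30 seconds**, as the response can be brief.
- Compare interbeat-interval standard deviations with baseline and across groups, distinguishing extra beats from smooth acceleration. Run 1 µM isoprenaline separately.

**3. What would make the revised summary trustworthy?**

Controls should accelerate with nicotine, and 1 µM propranolol should counter this. Expect around a third not to respond, so cast extras and report them. Challenge neuron-free variant rings to exclude direct nicotine effects. Irregular hybrids then implicate the neurons, even if propranolol pretreatment fails to protect them. If testing 50 µM mexiletine, include a drug-free repeat challenge to exclude desensitization. The approach rests on few variants in one background, so it cannot classify this variant alone.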